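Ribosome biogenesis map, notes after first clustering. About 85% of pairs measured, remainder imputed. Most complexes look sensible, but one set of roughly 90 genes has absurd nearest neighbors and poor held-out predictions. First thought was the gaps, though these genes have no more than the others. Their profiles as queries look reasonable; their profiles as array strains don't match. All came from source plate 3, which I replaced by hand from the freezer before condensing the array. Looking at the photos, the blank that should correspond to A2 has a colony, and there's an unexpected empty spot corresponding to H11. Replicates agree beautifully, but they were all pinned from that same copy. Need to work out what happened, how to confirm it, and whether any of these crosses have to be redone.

I almost certainly put plate 3 in rotated 180 degrees. On a 96-well plate that swaps A2 with H11, exactly as in the photos. The array strains would all carry the wrong names while the queries stayed correct, and replicates would agree because they share the mistake. The crosses probably don't need redoing.

The quickest check is to reverse the labels in a copy of the data (rows A to H become H to A, and column c becomes 13 minus c), tracing these through the condensed layout. Each array profile should then match its own query profile. I'll also identify four to six scattered strains from the copy I actually pinned, by PCR or barcode sequencing. The colony at A2 should be the H11 strain.

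If that holds, I'll correct the plate map, recover the A2 measurements if they were masked as blank, and drop the empty H11 values, which could look lethal. Then I'll rerun normalization, linkage filtering and scoring from raw colony sizes. Imputation and clustering need repeating for the whole map, since the bad labels fed other genes' predictions.

Only strains that still mismatch and fail verification need fresh crosses. If many do, I'll check the freezer master before rebuilding. Either way, I should relabel the working copy now, before anyone pins from it again.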